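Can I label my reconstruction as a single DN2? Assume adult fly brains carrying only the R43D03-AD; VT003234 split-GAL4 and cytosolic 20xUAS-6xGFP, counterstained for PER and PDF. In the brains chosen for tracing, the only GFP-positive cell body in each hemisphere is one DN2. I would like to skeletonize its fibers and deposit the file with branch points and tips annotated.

Yes, trace it and label it as a DN2.

Ownership of fibers becomes doubtful when a broad driver is trimmed with GAL80 and the excluded cells are simply presumed dark. For example, cry-GAL80 can leave s-LNvs and DN1as labeled along with DN2s in adult brains, and their branches then get credited to the wrong neuron. Your flies involve no repression step, and your counterstains identify the sole labeled cell on each side. You are already using the kind of narrow line that would be used to settle a mixed pattern.

This split is weak, but your reporter gives traceable labeling with it. Collect a stack covering the entire arbor, with enough signal to see the fine tips. Start at the cell body, follow connected processes section by section, and mark each fork and ending. Then overlay the skeleton on the raw stack to catch tracing slips. Seeing one of the two DN2s is usual for this line, so deposit the file as a single-DN2 reconstruction, with the driver and reporter noted.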